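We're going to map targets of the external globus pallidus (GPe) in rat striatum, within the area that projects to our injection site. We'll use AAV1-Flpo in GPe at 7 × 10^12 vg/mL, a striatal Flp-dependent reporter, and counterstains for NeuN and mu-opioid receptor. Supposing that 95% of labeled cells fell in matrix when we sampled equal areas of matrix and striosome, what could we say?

Because traffic runs both ways between those regions, there are two possible histories for each labeled cell. Location can separate such routes only when they predict different distributions. Without those predictions, a reader could attribute all your AAV1 labeling to the enormous striatal projection into GPe, and a real map of targets would be discounted.

Your result would fit mainly forward, transsynaptic labeling, which can occur in this pathway for reasons still unclear. It hasn't held in every lab, so obtain both reference patterns yourself. Label GPe axons, whose VGAT-positive boutons should strongly favor matrix. Give other rats 5% FluoroGold at the same GPe site, at least four days before perfusion, expecting a matrix fraction near half.

If both hold, treat every labeled striosomal cell as retrograde to get a rough ceiling on contamination: (1 − viral fraction)/(1 − tracer fraction). Your supposed value would give about 10%. This assumes that retrograde AAV1 samples cells as FluoroGold does and that the reporter works equally in both compartments, so confirm that a constitutive reporter with the same capsid labels striosomes. You could then report putative GPe recipients, labeled predominantly by anterograde spread.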